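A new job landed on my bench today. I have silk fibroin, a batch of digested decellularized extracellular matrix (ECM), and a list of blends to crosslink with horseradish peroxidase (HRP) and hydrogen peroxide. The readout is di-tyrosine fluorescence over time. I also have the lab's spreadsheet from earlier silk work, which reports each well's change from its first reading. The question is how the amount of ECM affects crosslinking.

Before I reuse that spreadsheet, I should ask whether the background holds still. ECM fluoresces on its own, and the HRP reaction can remove some of that signal over the first ten minutes or so. Higher peroxide removes more. ECM alone could come out negative, while a blend could look normal and still read low. Leaving out peroxide won't give me a useful correction, because that also leaves out the loss.

What I need most, then, is ECM by itself, fully reacting, at every concentration on the list. Those wells, the silk wells and the blends will all get the same HRP and peroxide. A few ECM wells without HRP will show me drift.

I'll read at 360 nm excitation and 460 nm emission just before dosing peroxide, straight afterward, and no more than five minutes apart. The pre-dose value is my F(0), unless dilution matters, when I'll take the first post-dose value.

The spreadsheet's F(t) − F(0) can stay for silk, S(t), and blends, B(t). For ECM, I'll average the replicates at each concentration and find the time of the low point, tmin. Each well then gets E(t) = F(t) − F(tmin), starting at tmin, with its drop, D = F(0) − F(tmin), in a separate column. I can't recover crosslinking from inside the dip.

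Next I'll draw each B(t) beside S(t) + E(t), without assuming they'll coincide. If a blend runs high, silk might be shielding the ECM or bonding to it, and I won't know which. Nor will I know the blend's own loss, so I'll try adding D to its plateau. Any conclusion that flips gets marked unresolved.

I also need a separate gelation check, since a brighter well can still be liquid.

This behavior has little evidence behind it, so I'll remeasure it for every batch and trace its source with a peroxide series, with and without HRP. If there's no dip, the old calculation is enough.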